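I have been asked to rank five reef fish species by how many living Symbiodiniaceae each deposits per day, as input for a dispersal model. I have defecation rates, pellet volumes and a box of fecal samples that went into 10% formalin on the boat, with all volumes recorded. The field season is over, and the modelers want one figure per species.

A ranking built on intact cells could promote a fish that mostly passes undamaged-looking corpses. I can probably do better with these tubes, because symbionts fixed alive reportedly still exclude trypan blue. I'll stain for five minutes at 0.16%, scoring golden-brown cells as alive at fixation and blue ones as already dead. Only the brown density, corrected for dilution, gets multiplied by daily fecal volume. Support for this is thin, so first I'll fix healthy and heat-killed symbionts, match storage where possible, and confirm that they stain differently.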